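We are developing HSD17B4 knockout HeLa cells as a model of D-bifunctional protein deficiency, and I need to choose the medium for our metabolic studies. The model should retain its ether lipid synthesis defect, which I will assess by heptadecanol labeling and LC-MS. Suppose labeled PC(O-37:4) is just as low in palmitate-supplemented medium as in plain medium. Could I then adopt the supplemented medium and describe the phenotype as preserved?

Readings like that arise because heptadecanol enters both ether PC and ether PE, and your peak follows only one of them. In HSD17B4-null HeLa cells, palmitate has no effect on labeled ether PC yet returns labeled ether PE to nearly normal. Your model would lose much of its PE phenotype unnoticed. The wild-type control also shifts, losing much labeled PC and a little PE.

Test both lines in both media, measuring PE(O-39:7) and PC(O-37:4). Correct each for its own class standard and protein, and deduct the signal from vehicle-treated cells given no heptadecanol. Tabulate them separately, setting the supplemented knockout against the other three groups. Describe recovery confined to PE as ether PE rescue, and don't read PC alone as showing no rescue or an inhibited pathway.

Why do the classes diverge? The cause is unknown. Palmitate increases palmitoyl-containing non-ether PC, which might crowd out other PC species in wild type. Your choice doesn't depend on that explanation being right. For a model with the defect in both classes, use plain medium.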